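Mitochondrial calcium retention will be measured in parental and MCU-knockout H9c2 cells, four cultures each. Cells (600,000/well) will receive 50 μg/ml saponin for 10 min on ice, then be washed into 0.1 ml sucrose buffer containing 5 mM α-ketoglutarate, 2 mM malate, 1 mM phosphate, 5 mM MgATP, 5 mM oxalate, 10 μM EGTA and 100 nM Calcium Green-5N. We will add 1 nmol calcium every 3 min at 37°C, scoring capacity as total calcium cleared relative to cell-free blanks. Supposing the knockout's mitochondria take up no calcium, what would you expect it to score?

Let's follow one pulse. Adding 1 nmol to 0.1 ml gives 10 μM total calcium, and the dye reports its disappearance wherever it goes. The EGTA holds only about one pulse, while ATP and oxalate bind some in solution, but the blanks share those effects. Calcium oxalate could also precipitate as additions accumulate, which the blanks should largely reveal.

Now we ask what the cells bring that the blanks lack. Saponin attacks cholesterol-rich membranes, so at this dose it opens the plasma membrane while largely sparing the cholesterol-poor sarcoplasmic and endoplasmic reticulum. Washing leaves that reticulum in place. We then supply 5 mM MgATP, which fuels its SERCA pumps independently of mitochondria. Ordinarily the small store would fill and stop. But oxalate enters the lumen and precipitates calcium there, keeping luminal free calcium low so that pumping continues. We have effectively made up a reticulum uptake buffer with no SERCA inhibitor.

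Is the uptake large enough to matter? As a rough estimate, we have 0.1 to 0.2 mg of cell protein. Allowing one to a few nmol per minute per mg for these cells, which have much less SERCA than adult heart, we get about 0.3 to 2 nmol per three-minute interval. That is comparable to each pulse, and it accumulates throughout the run.

We should therefore expect the knockout to score well above zero, plausibly several nmol or more, even with no mitochondrial uptake. The exact value depends on pump activity and run length, and it could be a large fraction of the parental score, falsely suggesting MCU-independent uptake. We should omit oxalate and add about 1 to 2 μM thapsigargin for both lines. The knockout should then fall close to the blank, and Ru360 should bring the parental cells down to that same level.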